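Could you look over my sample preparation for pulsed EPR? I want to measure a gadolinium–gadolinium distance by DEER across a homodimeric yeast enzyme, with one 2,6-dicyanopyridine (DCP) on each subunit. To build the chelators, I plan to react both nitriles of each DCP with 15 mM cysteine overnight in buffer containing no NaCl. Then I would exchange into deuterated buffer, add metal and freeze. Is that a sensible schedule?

Change the cysteine step, or you risk freezing samples with unfinished chelators. Overnight exposure to 10 mM cysteine gives no condensation on DCP-tagged GB1 without salt, and only a single addition with 300 mM NaCl. If salt acts by damping electrostatic repulsion, your enzyme might respond to it somewhat differently, but 15 mM is still far below the roughly 100 mM under which the second nitrile tends to persist.

First, clear excess DCP reagent by exchanging into 50 mM Tris-HCl, pH 7.5, with 300 mM NaCl.

Next, incubate 50 µM protein in that buffer with **0.5 M cysteine, keeping NaCl at 300 mM, for 30 minutes** at 25 °C. Include 10 mM TCEP against cystine precipitation, and readjust the pH to 7.5. This converts both nitriles on GB1 and goes almost to completion on ERp29 and maltose binding protein.

Finally, take a denaturing intact mass. Each subunit should be 208 Da above its DCP form, at 104 Da per cysteine. Keep the deuterated buffer and gadolinium on the shelf until you see that mass.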